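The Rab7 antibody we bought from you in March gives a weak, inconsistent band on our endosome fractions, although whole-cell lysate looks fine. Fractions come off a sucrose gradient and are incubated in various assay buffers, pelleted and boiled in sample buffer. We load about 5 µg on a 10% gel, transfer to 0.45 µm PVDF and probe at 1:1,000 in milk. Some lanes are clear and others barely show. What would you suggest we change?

Since lysate works and some lanes are clear, I'd first suspect that varying amounts of Rab7 are reaching the gel. The likeliest cause is poor pelleting, because leftover sucrose slows sedimentation and tiny pellets are easily lost. Dilute fractions at least fourfold in isotonic buffer, spin at 100,000 g for 45 to 60 minutes, and dissolve the pellet directly in sample buffer.

Your assay buffers may also release Rab7, particularly if they contain detergent, cyclodextrin or cytosol, whose GDI extracts Rab proteins. Check whether the weak lanes follow particular buffers.

To distinguish these, blot equivalent amounts of input, pellet and TCA-precipitated supernatant for Rab7 and an integral marker such as LAMP1. If both are missing from the pellet, recovery is the problem. If only Rab7 moves to the supernatant, it is being released, which may be a real result. If the input is already weak, check neighbouring gradient fractions.

At about 23 kDa, Rab7 also runs near the front of a 10% gel and can pass through 0.45 µm PVDF. Use a 12 to 15% gel and 0.2 µm membrane, transferring with 20% methanol for about an hour at 100 V. Load 10 to 15 µg if possible and probe overnight at 4 °C, trying 1:500 if needed.

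Include lysate on every blot. If that weakens too, send us the lot number and images so we can investigate the antibody.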